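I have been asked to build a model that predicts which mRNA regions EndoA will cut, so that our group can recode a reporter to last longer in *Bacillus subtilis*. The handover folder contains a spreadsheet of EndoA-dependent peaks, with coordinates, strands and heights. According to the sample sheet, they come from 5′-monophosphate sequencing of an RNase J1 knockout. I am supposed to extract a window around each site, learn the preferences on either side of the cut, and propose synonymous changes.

In this knockout, the EndoA fragments that get sequenced have already lost nucleotides. The enzyme leaves an unligatable 5′-hydroxyl at +1, and an unknown activity removes two residues to give a monophosphate at +3. If I center windows on the spreadsheet coordinates, I will learn preferences around the wrong bond.

A blanket subtraction will not be enough, because trimming can continue. Guanosine at +6 goes with just the 2-nt shift, a pyrimidine with shifts of 2 and 4, and adenosine with additional shifts of 5 or more. One cut could become several misaligned training examples.

I will therefore review nearby peaks together, set +1 two nucleotides upstream of the earliest, respecting strand, and keep one window per cut. The recognition motif should then line up. I will request a kinase-treated library to see whether my inferred starts appear before I recommend any codon changes.

I also will not train on heights as cleavage rates. Nobody has established what fraction gets trimmed, and some apparent base preferences could reflect which fragments survive.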